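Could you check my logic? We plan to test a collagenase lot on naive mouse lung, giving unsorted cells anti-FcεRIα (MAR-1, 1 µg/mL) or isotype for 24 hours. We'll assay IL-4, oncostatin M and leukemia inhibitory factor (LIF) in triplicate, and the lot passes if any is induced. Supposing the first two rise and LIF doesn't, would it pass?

Digestion stress might cause release by itself, but your isotype wells share that treatment.

The subtler issue is reading a response once, a day after starting it, by which time a brief rise may have vanished. In lung digests LIF can be up at 3 hours and level with controls at 24, so you may well miss it. But you require only one induced cytokine, and you'd have two. Recovering a third couldn't change the decision.

Keep MAR-1, since the alternative, anti-CD200R3 (Ba13), can leave all three flat for reasons unknown. Reports from other labs are mixed, so verify the rise against your planned isotype wells. If it's there, pass the lot with no additional harvest.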